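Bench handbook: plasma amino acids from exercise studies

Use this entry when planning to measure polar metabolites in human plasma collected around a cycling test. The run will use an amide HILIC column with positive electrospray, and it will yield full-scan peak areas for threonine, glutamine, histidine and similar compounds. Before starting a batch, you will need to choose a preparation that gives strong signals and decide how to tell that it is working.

1. Precipitate 100 µL plasma with 300 µL cold acetonitrile, and centrifuge out the protein.
2. Load onto methanol- and water-conditioned Oasis MCX (30 mg) to remove signal-suppressing sodium, saving the flow-through.
3. Recover analytes with 500 µL methanol, then 500 µL 1:1 methanol:water, both with 0.0125% ammonium hydroxide.
4. Dry all fractions together, and reconstitute in 100 µL 90% acetonitrile.
5. Assess desalting at m/z 226.95, because this cluster falls over tenfold while most post-sodium amino acids' [M+2Na−H]⁺ areas increase.
6. Compare absolute protonated and adduct areas separately against precipitation alone. Retain the cleanup when targets gain, even if adducts grow.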